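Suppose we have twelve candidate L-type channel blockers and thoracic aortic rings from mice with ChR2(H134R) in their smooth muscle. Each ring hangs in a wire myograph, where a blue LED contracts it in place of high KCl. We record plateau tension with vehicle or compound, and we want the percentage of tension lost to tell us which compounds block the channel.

Start with the calcium sources. Weak light depolarizes cells, opening L-type channels. Strong light apparently supplies enough calcium through ChR2 itself, though this is inferred only from pharmacology. Because force saturates, either route can produce nearly full contraction.

Describe tension at intensity I by

T = Tmax/[1 + (E/I)^s],

where E is the half-maximal intensity and s is the slope. Complete L-type block raises E from Ec to Eb, roughly tenfold in aorta, while hardly changing Tmax. Assuming equal slopes for illustration, the fraction a perfect blocker removes is

B = 1 − T(blocked)/T(control) = (Eb^s − Ec^s)/(I^s + Eb^s).

As I grows, B approaches zero. Maximizing force therefore makes even perfect blockers look inactive.

The procedure follows directly. Measure seven-minute plateaus from 0.01 to 7 mW/mm², with and without 1 µM nifedipine. Fit each curve separately, compute B from the fitted tensions, and test candidates below the highest intensity giving B ≥ 0.95. The equation omits proton flow through ChR2, which alkalinizes cells, so exceeding 0.1 mW/mm² also requires verifying stable intracellular pH.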